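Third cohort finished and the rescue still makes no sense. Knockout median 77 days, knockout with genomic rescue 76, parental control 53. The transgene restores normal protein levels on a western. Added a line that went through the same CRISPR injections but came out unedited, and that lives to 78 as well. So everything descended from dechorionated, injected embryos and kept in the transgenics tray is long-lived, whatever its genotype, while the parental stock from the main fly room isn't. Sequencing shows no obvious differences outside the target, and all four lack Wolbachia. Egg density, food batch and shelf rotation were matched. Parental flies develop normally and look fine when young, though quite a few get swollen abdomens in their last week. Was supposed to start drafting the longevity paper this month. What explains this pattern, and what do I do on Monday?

Your parental stock probably carries an infection that dechorionation removed, and the knockout doesn't extend lifespan. I'd suspect Nora virus first, as it's common, spreads through faeces and can shorten life in flies that look fine when young. Bloating is nonspecific, so Drosophila C virus, gut bacteria or microsporidia are possible.

On Monday:

1. Keep the stocks apart, and freeze old flies from all four for Nora, C and A virus RT-qPCR. Plate fresh homogenates and check swollen flies for spores.
2. Dechorionate embryos from all four (2.5% hypochlorite, two minutes), keeping an unbleached parental branch. Let bacteria return from fresh food, since faeces from untested flies can reinfect them. Retest and compare lifespans after two generations, expecting about 77 days after bleaching. Recovery implicates a removable agent without proving which. Test each cohort too, as routine flipping can spread virus.
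3. Expose spare unedited flies to vials soiled by parental or unedited males. Earlier death with parental exposure shows transmission.
4. House these together, sealed separately, to exclude a location effect.

If neither treatment shifts lifespan, test genetic background with reciprocal crosses. Hold the paper, since your proper control lives as long as the knockout.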